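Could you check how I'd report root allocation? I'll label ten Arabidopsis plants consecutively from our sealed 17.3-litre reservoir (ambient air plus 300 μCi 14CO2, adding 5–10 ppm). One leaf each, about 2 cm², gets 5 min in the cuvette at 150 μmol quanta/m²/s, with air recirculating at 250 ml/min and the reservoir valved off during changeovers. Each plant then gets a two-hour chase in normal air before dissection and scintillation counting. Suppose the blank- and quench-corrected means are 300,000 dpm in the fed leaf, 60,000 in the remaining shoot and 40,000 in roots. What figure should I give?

Your shared reservoir could change between plants through uptake, absorption by tubing and gaskets, or dilution with cuvette air. It holds roughly 300 μmol of CO2, however, and each leaf fixes only about 0.3 μmol, so ten plants use around 1%. Your recovered 400,000 dpm, about 0.18 μCi, fits that scale. Modest losses to surfaces or changeovers would alter total labelling but cancel from each plant's proportions.

The chase also allows respiration, so your denominator is carbon recovered rather than carbon originally fixed. That affects the wording, but not the calculation. Dissection and root washing could lose fine roots or soluble label, but a tenth of the root counts would have to disappear to shift the result by about one percentage point. Careful handling should keep this minor, and you have already corrected for quenching by leaf pigments.

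Report that roots contained 10% of recovered 14C after the two-hour chase, from 40,000 out of 400,000 dpm. You can add that 25% of the recovered label was outside the fed leaf and that roots held 40% of this exported label. Calculate these percentages for each plant before averaging, and state the denominator with each.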